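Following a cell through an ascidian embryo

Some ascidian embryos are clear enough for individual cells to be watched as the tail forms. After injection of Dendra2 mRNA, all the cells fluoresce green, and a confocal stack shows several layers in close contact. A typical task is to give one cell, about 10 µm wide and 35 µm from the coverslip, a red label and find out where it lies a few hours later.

A light beam passes through every layer, and at 405 nm it converts Dendra2 in cells along the way. Selecting one layer calls for primed conversion, in which weak blue light prepares the protein and strong red light converts it, chiefly at their common focus. An ordinary confocal suffices, provided the objective has a numerical aperture near 1.30. The converted region is then roughly 4 µm thick at 20 µm depth and 8 µm at 50 µm. Lower apertures and deeper targets sacrifice selectivity.

Adjust the power at the specimen to 2–4 µW for 473 nm and 1–2 mW for 635 nm, about 1:500. Illuminate a circle of 4–5 µm in the cell's center with both lines simultaneously, at about 2 µs per pixel. Continue for several seconds to a minute, monitoring with 559 nm excitation between bouts. Lengthen the exposure for a brighter label, since additional blue power causes bleaching.

These dimensions describe gels and may differ in an embryo. Verify the single label in side views, and check that development proceeds normally.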